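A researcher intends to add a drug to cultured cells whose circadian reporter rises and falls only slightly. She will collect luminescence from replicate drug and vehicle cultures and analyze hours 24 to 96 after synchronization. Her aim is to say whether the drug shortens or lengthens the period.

**1. What is wrong with the usual single cosine fit and p-value?**

It cannot reveal disagreement between estimators. Over three weak cycles, one treatment can look significantly shortening and significantly lengthening. This is known for MCF7 Bmal1:luc with 50 μM nobiletin under one de-trending method, so she should check her system.

**2. Why does this happen, and does the cause affect her plan?**

The cause is unsettled. The waveform may change between cycles, shifting markers unequally, or markers in unreliable comparison traces may follow noise. Her plan is the same either way, and excluding arrhythmic traces cannot distinguish the explanations.

**3. How should she reach a conclusion?**

She should test rhythmicity by FFT, then estimate periods from a damped cosine, peaks, troughs, and rising and falling mean-crossings. Each drug-minus-vehicle difference gets 10,000 label permutations and Bonferroni correction. Reliable rhythms and several significant, agreeing estimates support a direction if none significantly opposes them. Significant opposition calls for reanalysis of rhythmic traces alone. If signs then agree, she reports both analyses tentatively. If the conflict remains, she claims no direction.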